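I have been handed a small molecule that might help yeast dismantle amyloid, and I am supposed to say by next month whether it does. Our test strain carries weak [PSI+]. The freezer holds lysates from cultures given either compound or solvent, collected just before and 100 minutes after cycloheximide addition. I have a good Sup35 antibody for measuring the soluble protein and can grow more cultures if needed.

The variant is weak, which matters because its slowly fragmented aggregates keep absorbing monomer after synthesis stops. I expect soluble Sup35 to fall in solvent, so an active compound might only hold it level.

I'll compare the after/before soluble ratio with the solvent ratio, since demanding a value above 1 could miss the effect. I also need fresh chases with and without 3 mM guanidine hydrochloride, which inhibits Hsp104. I'll require a significantly higher ratio with compound and a decline restored by guanidine. The approach rests on one Sup35 mutant, so I'll check solvent plus guanidine too.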